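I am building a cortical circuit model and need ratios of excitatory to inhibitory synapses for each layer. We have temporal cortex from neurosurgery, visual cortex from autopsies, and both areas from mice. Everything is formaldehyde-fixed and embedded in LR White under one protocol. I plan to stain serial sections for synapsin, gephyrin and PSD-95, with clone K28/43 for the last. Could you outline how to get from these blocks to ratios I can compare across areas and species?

Change the PSD-95 clone before collecting data. K28/43 should label your mouse and surgical blocks well, but its specific signal can all but disappear in autopsy cortex despite identical processing. Your model would then give human visual cortex hardly any excitation.

1. Start with K28/77, and obtain K28/74 and K28/37 too. These come from the same immunization as K28/43 and label all three kinds of tissue. This choice matters most.

2. If they disappoint, seek further siblings, including archived ones, before altering the protocol. Lighter fixation may harm other targets, and stripping resin damages fine structure.

3. Prescreen only if you end up with dozens of candidates. Transfect about half of a COS-1 culture with the target and a marker. Three days later, pellet, fix and embed it like your tissue. Stain 400 nm sections in 96-well plates, grade selective labeling of marked cells from 0 to 4, and keep clones reaching 2. This discards a few usable clones and cannot mimic postmortem change.

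4. Titrate on serial 70 nm sections of your own blocks, including several autopsy donors. Add synapsin and an independent PSD-95 antibody. Expect true puncta to extend over two or more sections, border synapsin, and avoid nuclei and inhibitory synapses. Exclude autofluorescent lipofuscin. Validate the gephyrin antibody on this material too, since it supplies your denominator.

5. Define synapses with the reference marker and rank clones on two measures. Sensitivity is synapses detected divided by volume. Specificity is synapses detected divided by all that clone's puncta.

6. Use one clone throughout, and divide excitatory by inhibitory density for each layer and individual. Repeat any low density with a second working clone before modeling it.

The autopsy evidence is thin and qualitative. It offers no correction factor and no assurance that working clones reach surgical densities. Because area and tissue source coincide in your human samples, add autopsy temporal cortex if possible before attributing a difference to area.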